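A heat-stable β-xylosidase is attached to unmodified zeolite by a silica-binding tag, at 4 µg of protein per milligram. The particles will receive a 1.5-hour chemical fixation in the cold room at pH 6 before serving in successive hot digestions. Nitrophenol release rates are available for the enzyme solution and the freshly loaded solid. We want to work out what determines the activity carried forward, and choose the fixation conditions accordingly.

Pellet activity comes from two populations, one permanently retained and one held only by its reversible tag. Buffer washes remove neither.

Let A be the starting activity, s the fraction still measurable after fixation, and f the fraction of that which is locked in place. After complete elution, the particles carry P = Asf and the eluates carry E = As(1 − f). Therefore f = P/(P + E) and s = (P + E)/A.

Choosing 0.5% glutaraldehyde aims to protect s while assuming that f is near one. However, zeolite offers no amines, so f depends on a network between proteins, which probably forms slowly when they are sparse, cold and mildly acidic. Roughly half the attainable bound activity can be forfeited.

Raising f thus takes priority. Treat 5 mg of particles with 100 µL of 10% glutaraldehyde, then wash. Obtain P and E using three five-minute elutions in 1 M betaine, pH 6, confirming release from an unfixed control.

Support for 10% comes from few enzymes. If material allows, test 0.5% to 10% and take the lowest concentration giving undetectable E with acceptable s.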